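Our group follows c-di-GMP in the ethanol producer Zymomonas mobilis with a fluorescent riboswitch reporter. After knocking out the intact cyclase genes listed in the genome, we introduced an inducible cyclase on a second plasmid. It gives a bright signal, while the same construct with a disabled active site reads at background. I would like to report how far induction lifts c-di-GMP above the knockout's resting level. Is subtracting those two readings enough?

That subtraction tells you how much signal depends on catalysis. To find the resting level, you need the knockout carrying the reporter and an empty second plasmid. A disabled cyclase can erase the measurable pool even where the knockout otherwise sits close to wild type, inflating your apparent increase.

Run that strain alongside your two existing strains and wild type carrying reporter and empty vector. Use the same inducer dose, antibiotics and growth stage. Subtract the empty-vector knockout's normalized fluorescence from each construct's. The active difference is the net increase in signal, while a negative difference for the disabled enzyme suggests suppression. Sample several times and verify by LC-MS/MS, since background fluorescence only places an upper bound on concentration.

Signal in the empty-vector knockout would point to a surviving source. Search cyclase pseudogenes for an intact catalytic region after the disruption and for nearby start codons. Express promising ones, then delete those that raise the signal to see whether they contribute natively.

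Experience differs among labs, so treat both effects as possibilities to test in Zymomonas.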